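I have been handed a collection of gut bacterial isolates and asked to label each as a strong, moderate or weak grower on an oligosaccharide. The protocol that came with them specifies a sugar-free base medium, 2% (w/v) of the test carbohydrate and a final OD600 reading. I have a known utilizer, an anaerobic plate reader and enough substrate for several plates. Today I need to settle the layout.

My labels will depend on yield, so I first need to know whether 2% gives the best yield. Final biomass can fall as oligosaccharide concentration rises, and I could miss nearly half of a strain's growth. Tight replicates would not warn me. Simply choosing very little sugar would understate growth too.

I will start with the known utilizer and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, keeping inoculum and medium strength fixed. I need biological triplicates, no-sugar and lactose controls, and about 72 hours of readings, since growth can resume after a pause.

Then I will plot blank-corrected final OD against concentration and screen near the peak, plus one other level. Anything headed for a weak or moderate label gets its own series and an independent repeat. I will report concentrations, peaks, changed labels and the shortfall, 1 − (screening OD / peak OD).

Evidence for this decline is narrow and its cause is unknown, so my own curves must decide. I should not write "acidification" beside a low plateau without testing it.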